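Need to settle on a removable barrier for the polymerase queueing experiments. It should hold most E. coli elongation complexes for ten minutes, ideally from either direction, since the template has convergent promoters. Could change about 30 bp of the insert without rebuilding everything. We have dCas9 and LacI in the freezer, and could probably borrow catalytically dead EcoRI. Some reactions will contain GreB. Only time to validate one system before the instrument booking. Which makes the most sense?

I'd borrow the dead EcoRI (E111Q). It binds a palindrome very tightly, so both polymerases meet the same barrier, and it is a well-established roadblock for E. coli RNA polymerase. The 6 bp site fits your editing window, provided there are no others in the transcribed region.

Start with about 5 nM DNA and 50 nM dimer in 50 to 100 mM KCl, prebinding for ten minutes. To release it, raise KCl to about 0.5 M, which elongation complexes tolerate. Add competitor DNA carrying EcoRI sites to prevent rebinding.

Trailing polymerases and GreB both promote readthrough, so validate with your intended polymerase loading. Test each direction, with and without GreB, at 2, 5 and 10 minutes, then release and check that the stalled RNA chases to full length. Include a lane without the barrier.

LacI on a symmetric ideal operator is the better choice if the loan falls through or you need release at constant salt, since IPTG does that gently, but expect more leakage. I'd skip dCas9 because it is hard to remove and blocks well mainly from the PAM-proximal side, with GreB increasing passage from the other. Two outward-facing sites would need more than your 30 bp.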